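In ChIP-seq of a tagged factor expressed from a BAC transgene, peak calls can pile up in the genomic interval the BAC came from. With BAC-expressed Atf3::GFP in adult male Drosophila, that interval holds about a quarter of all calls, even after subtracting input and a control lacking the BAC. Trusting those controls alone would make the factor's neighboring genes look like targets on doubtful evidence.

A likely explanation is copy number. Transgene reads align to the native locus, and multiplying both ChIP and input by c leaves c × (ChIP − input) after subtraction, inflating small differences. Alternatively, the transgene's chromatin may be pulled down more efficiently, either nonspecifically or through real binding.

How widely this occurs with other factors, clones, species or peak callers is not established, so count the interval's peaks whenever you use a large genomic transgene. Find the clone's full coordinates and compare its count with N × L/G, where N is the total peak count, L the clone length and G the mappable genome size. Real sites cluster, so also compare equally long flanking windows. If there is no excess, keep the peaks and flag the interval.

Ordinary peak calling remains right when there is no transgene, as with an antibody to the native protein or an endogenous tag. In a BAC line, peaks elsewhere that share no sequence with the construct also need no special filter.

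One way to handle a pile-up is to exclude the interval's peaks except those containing the factor's motif. Derive that motif from peaks outside the interval, and measure how often random, peak-sized windows inside it match by chance. A motif does not guarantee binding in your tissue, and exclusion can lose real sites, so test any peak that matters to your conclusions by ChIP-qPCR. Use a native antibody or endogenous tag in animals without the transgene, since the BAC line could reproduce the same bias.

To investigate the excess, first try calling peaks again by comparing each genotype's ChIP/input ratio. Ratios cancel a purely multiplicative copy effect but would not correct more efficient pull-down, so see whether the pile-up vanishes while known sites elsewhere persist.

Before assigning target genes or testing functional enrichment, count the calls inside the clone's interval. If they pile up, set them aside, restore individual peaks only with further support, and report which you excluded and kept.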